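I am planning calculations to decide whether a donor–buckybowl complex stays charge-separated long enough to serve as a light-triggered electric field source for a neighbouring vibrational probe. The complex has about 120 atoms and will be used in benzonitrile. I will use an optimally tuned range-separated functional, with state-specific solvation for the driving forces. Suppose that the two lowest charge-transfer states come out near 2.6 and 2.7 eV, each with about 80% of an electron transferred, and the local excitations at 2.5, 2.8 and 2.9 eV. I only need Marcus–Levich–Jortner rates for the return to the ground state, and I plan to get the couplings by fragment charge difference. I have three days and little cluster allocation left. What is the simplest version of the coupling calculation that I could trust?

Can I simply apply two-state fragment charge difference to the ground state and each charge-transfer state? The ground state is well separated, which is encouraging, but the method also requires the excited partner to be free of other states. Here the nearest local excitations lie only 2.6 − 2.5 = 0.1 eV and 2.8 − 2.7 = 0.1 eV away.

Isn't 80% transfer pure enough? If the remainder is local excitation, its amplitude is about √(1 − 0.8) ≈ 0.45. A two-state rotation cannot remove that admixture, so I would get the coupling to a mixed state, and the rate depends on its square. Needing only ground-state recombination does not protect me, although results differ between labs on how much such mixing changes these couplings.

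Will tuning or benzonitrile rescue it? Tuning improves the energies without unmixing the states. Solvent relaxation may purify the real charge-separated state, but correcting the driving forces leaves my coupling wavefunctions unchanged. That strengthens the case for removing the local character.

Can I afford to? The expensive step is the excited-state calculation, which already contains all five states. Building their fragment charge matrix, including elements between excited states, is cheap with saved amplitudes. Adding many higher states could over-localise the diabats without improving them.

Could a correct coupling still give the wrong lifetime? Direct recombination is probably in the inverted region, where higher energy slows it. Yet higher energy also opens escape through the 2.5 eV local state or lower triplets, so the lifetime could instead shorten.

What will I run, then? I will use one multistate fragment charge difference calculation at one geometry, with the ground state and all five excitations. I will diagonalise the charge-difference matrix, group its eigenvectors into neutral and charge-transfer blocks, rediagonalise the Hamiltonian within each block, and read off the two couplings to the ground state.

How far would I trust it? I am fairly confident of order-of-magnitude direct rates at best, and expect the couplings to differ appreciably from two-state values, though I cannot predict the direction. I will check their stability on dropping the 2.9 eV state, and treat the resulting lifetime as an upper limit on how long the probe feels the field.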